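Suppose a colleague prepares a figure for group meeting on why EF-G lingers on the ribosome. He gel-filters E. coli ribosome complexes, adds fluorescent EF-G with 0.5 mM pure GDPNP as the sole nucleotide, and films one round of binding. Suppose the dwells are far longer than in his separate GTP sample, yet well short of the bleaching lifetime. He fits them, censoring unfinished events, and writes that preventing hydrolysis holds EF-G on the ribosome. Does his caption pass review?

His reading is sound. Extra care is needed when GDPNP and GTP are present together, because EF-G stalls can then lengthen with the analog:GTP ratio, likely through a change in how readily GTP replaces the analog on the bound factor. His sample has only GDPNP and undergoes a single turnover, so rescue by GTP is impossible. He has also dealt with bleaching and unfinished events. There is no reason to request a second nucleotide ratio. Approve the caption, with the GDPNP concentration stated beside the fitted lifetime.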